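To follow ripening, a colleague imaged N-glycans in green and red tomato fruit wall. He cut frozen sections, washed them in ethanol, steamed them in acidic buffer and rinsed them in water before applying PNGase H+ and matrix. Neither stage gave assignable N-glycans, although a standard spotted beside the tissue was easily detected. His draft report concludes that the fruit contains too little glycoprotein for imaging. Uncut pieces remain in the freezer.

Signal in this experiment comes from glycans that the enzyme releases from proteins retained on the slide. A blank image can therefore reflect preparation, and the standard shows only that detection works. Unfixed plant sections can fail entirely, perhaps through protein loss during washing or poor access after dehydration. His conclusion is premature.

The main correction is to fix the remaining pieces for 24 hours in 10% formalin, rinse them and process them through ethanol and xylene into paraffin. He should cut at 7 µm, then bake, dewax and rehydrate the sections.

After 30 minutes of steaming in citraconic buffer near pH 3, the slides should go directly into a desiccator. His water rinse removed acidity that PNGase H+ needs. He can then spray the enzyme at about 100 U/mL, digest for two hours at 37°C under humidity and apply CHCA.

This advice rests on little evidence, and other labs' results vary. He should first check one section for xylosylated and core-fucosylated glycans confined to the tissue.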